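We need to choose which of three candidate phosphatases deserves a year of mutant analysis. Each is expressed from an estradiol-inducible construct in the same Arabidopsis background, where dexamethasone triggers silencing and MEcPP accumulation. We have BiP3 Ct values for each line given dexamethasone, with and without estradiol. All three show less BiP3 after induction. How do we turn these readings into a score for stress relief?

Each drop arises from two simultaneous changes: estradiol exposure, E, and phosphatase induction, T. With y = Ct(reference) − Ct(BiP3), a line's mean shift is Δline = E + T.

Limited evidence indicates that estradiol can lower BiP3 without any estradiol-inducible construct, despite unchanged silencing and MEcPP, so E needs measuring. The parent lacks T, giving Δparent = E. Therefore T = Δline − Δparent.

Rerun the candidates alongside dexamethasone-treated parents, with and without estradiol, before spending space on unstressed plants. Score each by T, using the genotype × estradiol interaction's confidence interval. Possibly none will qualify.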